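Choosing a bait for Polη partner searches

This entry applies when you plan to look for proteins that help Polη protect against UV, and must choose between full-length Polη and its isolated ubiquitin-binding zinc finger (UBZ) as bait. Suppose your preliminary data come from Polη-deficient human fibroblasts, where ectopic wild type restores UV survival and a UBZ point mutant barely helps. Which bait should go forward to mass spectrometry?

1. First repeat the rescue with residues 1–511 fused to a C-terminal nuclear localization signal, alongside the point mutant. In these cells, this UBZ-free protein can protect much better than a point mutant. Choosing the small bait now could mean missing the partners behind that protection.

2. Match expression and localization signals, because unequal nuclear supply confuses the comparison.

3. Include a full-length mutant of the PCNA-binding motif PIP2, because the truncation loses that too.

4. Immunoblot nuclease-released chromatin fractions 3 hours after 15 J/m² UVC. UBZ point mutants can accumulate poorly there. Do not substitute imaging, since PIP2 mutants reach chromatin without forming foci.

5. If both UBZ designs fail and the truncation retains polymerase activity, the domain is probably needed, and the isolated UBZ is a reasonable bait.

6. If only the truncation rescues, record the requirement as construct-dependent. The truncation might bypass something that intact Polη needs, so keep UBZ partners under consideration. Use the full-length bait, and test another substitution before narrowing the search.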